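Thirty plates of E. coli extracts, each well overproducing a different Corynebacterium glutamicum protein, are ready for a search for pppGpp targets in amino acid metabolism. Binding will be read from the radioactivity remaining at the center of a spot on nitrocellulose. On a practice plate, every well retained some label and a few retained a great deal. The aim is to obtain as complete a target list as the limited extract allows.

Reserve extract to test all thirty plates both without competitor and with 100 µM unlabeled GTP, ahead of any replication. The reason follows from how a well is scored.

At low binding, a well's fraction bound is roughly f = s + g + e. Here s comes from selective sites, g from host or overproduced proteins that also bind GTP, and e from measurement error. If selective binders are rare and the terms independent, such a binder scores about

Z ≈ s/√(variance of g + variance of e).

Its fate thus depends on what else is on the plate. If g varies widely, it fails the cutoff, and specificity tests confined to hits never reach it.

GTP weakens probe binding at shared sites by the factor 1 + [GTP]/Kd(GTP). This should compress g, leave s largely intact and raise Z. However, targets that bind both nucleotides belong to g, so finding them requires the untreated pass.

In practice, first check that GTP lowers empty-vector and GTPase signals while a known selective binder remains distinguishable, and titrate it if necessary. For each condition, mix 10 µL extract with 10 µL of about 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂. Allow 10 minutes at room temperature before spotting roughly 2 µL.

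Obtain f as (inner signal − inner area × outer-ring signal per area)/total signal. Using library wells only, calculate Z = (f − plate mean)/plate standard deviation within each condition. Accept values over 2.5 from either. Treat hits present with GTP as possibly selective and those lost as probable dual binders. Review f itself, since a smaller denominator also promotes trivial signals, then confirm by purified-protein curves and competition.

The equation predicts little gain when g is already small. Experimental support is sparse and this mechanism remains an inference, so compare your own plate spreads between conditions. The 100 µM level is only a starting point, and millimolar cellular GTP may still displace the probe.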